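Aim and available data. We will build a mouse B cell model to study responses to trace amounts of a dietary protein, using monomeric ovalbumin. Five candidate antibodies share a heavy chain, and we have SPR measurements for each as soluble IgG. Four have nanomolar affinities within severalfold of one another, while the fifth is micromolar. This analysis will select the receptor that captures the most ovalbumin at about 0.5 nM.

Selecting the lowest KD could discard the best receptor. Soluble IgG and membrane immunoglobulin can rank differently, even when the antigen is monomeric and receptor levels match. SPR will therefore serve only to give the micromolar clone low priority.

All candidates and a nonbinding control will be expressed on B cells and analyzed within one narrow surface immunoglobulin gate, defined by Fab staining. Singly biotinylated ovalbumin will be titrated from below 0.5 nM to saturation. We will repeat the series with unlabeled ovalbumin, detected by a noncompeting antibody after brief, identically timed washes.

The primary endpoint will be occupancy at 0.5 nM, calculated as (signal − background)/(saturated signal − background). The supporting endpoint will be half-life during a chase with excess unlabeled ovalbumin. We will fit signal = background + amplitude × exp(−koff × t) and report 0.693/koff.

These endpoints will decide the selection even if SPR disagrees. The evidence for reversals is narrow and comes from insulin binders, so we will report both rankings without presuming that they differ for ovalbumin.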